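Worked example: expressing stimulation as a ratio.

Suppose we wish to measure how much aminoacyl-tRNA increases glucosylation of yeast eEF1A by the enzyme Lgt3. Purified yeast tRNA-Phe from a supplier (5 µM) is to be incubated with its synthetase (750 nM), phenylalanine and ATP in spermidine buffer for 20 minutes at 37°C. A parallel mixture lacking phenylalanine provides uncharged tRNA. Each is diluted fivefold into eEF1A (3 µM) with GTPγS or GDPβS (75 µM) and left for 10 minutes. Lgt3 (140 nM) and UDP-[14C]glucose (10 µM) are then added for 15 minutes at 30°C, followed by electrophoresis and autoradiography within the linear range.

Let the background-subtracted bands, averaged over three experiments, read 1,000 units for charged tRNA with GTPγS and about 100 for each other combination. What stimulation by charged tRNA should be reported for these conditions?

The bands give 1,000/100, or tenfold. If that were wrong despite clean controls, the cause would have to escape both the comparison with uncharged tRNA and the comparison with GDPβS.

One candidate is a stimulatory contaminant. However, anything in the tRNA, synthetase, ATP or buffer also enters the uncharged mixture, while phenylalanine and charging by-products such as AMP also enter the charged GDPβS mixture. A contaminant would need both phenylalanine and GTPγS to produce nearly the whole effect. That is improbable, whereas formation of the eEF1A complex with GTPγS and Phe-tRNA predicts exactly this pattern.

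The controls also cannot show whether the strongest reaction is approaching a plateau, since linear autoradiography does not guarantee linear kinetics. Dilution leaves at most 1 µM charged tRNA for roughly 3 µM eEF1A, so only part of the protein is complexed at once, although 10 µM UDP-glucose is sufficient. The stimulation of initial rate could therefore be larger. This would matter for a kinetic constant, but it does not alter a ratio of product formed at a stated time.

The result to report is approximately tenfold stimulation of glucose incorporation by Phe-tRNA over uncharged tRNA, with GTPγS, after 15 minutes at 30°C. No stimulation is seen with GDPβS.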